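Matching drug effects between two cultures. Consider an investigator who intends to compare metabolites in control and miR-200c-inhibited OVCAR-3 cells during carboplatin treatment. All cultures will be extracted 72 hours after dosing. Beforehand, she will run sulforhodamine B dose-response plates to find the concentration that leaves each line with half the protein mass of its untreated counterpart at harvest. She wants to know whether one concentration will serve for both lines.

The length of an assay should follow from the question it must answer. When the question is whether miR-200c inhibition changes carboplatin sensitivity at all, three days is too short. In OVCAR-3, resistance that exceeds tenfold after 120 hours is not apparent after 72, and a claim of unchanged sensitivity needs the longer exposure.

Here, however, the cultures will be extracted at 72 hours. The investigator needs to know how much cell material remains at that moment, and the ordinary three-day assay measures exactly that. An IC50 taken at 120 hours would describe a treatment that her metabolite samples will never receive, and could lead her to the wrong dose.

The procedure is therefore the standard one. Seed the inhibited line and its matched control in 96-well plates, for example at 5,000 cells per well, keeping the medium and the cells per unit area the same as in the planned extraction cultures. Apply a carboplatin series wide enough to bracket half-maximal inhibition, and include untreated wells and cell-free blanks. Confirm that the untreated cells keep growing during the assay. At 72 hours, fix, stain and read the plates.

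Subtract the blank, and divide each treated signal by the mean untreated signal of the same line. Fit a curve for each line and read off the concentration at which that fraction is 0.5. Repeat the experiment independently, then calculate IC50(inhibited)/IC50(control) with its confidence interval, recording it as a 72-hour ratio.

The two concentrations can be expected to be similar in this system. If they agree within the precision the metabolite work requires, use one dose for both cultures. Otherwise, give each line its own 72-hour IC50, and harvest on the original schedule.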